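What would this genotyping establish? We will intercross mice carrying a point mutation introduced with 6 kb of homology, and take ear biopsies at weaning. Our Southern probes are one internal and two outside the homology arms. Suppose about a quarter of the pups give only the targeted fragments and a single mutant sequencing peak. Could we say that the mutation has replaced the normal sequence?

Best answer: The usual objection is random insertion of the vector, but your external probes tie it to the intended locus.

You are also relying on several readings of the same small neighbourhood. Such agreement can be empty, because anything that deceives one reading may deceive the rest. Targeting sometimes duplicates a region reaching beyond the diagnostic restriction sites, leaving normal and mutant copies on one chromosome. A heterozygote then passes every check, since a normal band and base are expected from its other chromosome anyway.

That concealment requires a normal signal to hide in, and the pups you describe have none. A retained normal copy would travel with the mutation and show up in them as a normal band and a second peak.

You could therefore claim replacement. Loss of the normal sequence in homozygotes is the evidence that heterozygote blots cannot supply. Show those lanes and traces beside the littermates' and carry on breeding.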